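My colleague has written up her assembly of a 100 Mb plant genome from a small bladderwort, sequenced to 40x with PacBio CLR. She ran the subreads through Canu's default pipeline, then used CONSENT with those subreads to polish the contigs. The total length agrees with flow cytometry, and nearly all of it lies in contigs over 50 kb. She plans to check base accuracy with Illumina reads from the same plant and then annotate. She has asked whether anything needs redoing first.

Go ahead with the Illumina check and then annotate, because nothing here calls for reassembly.

A reviewer seeing CONSENT beside Canu should look at the order in which they ran. When CONSENT corrects noisy reads beforehand and takes the place of Canu's correction stage, a genome this large can come out in small pieces with a substantial share missing. In her workflow, Canu received the subreads and corrected them itself. CONSENT came in only after the contigs existed, so it could not influence which reads Canu kept or which overlaps it accepted. The agreement with flow cytometry and the large share of sequence in long contigs can be read in the ordinary way, as signs of a healthy draft.

She should map the short reads and look especially for small insertions and deletions, which are common leftovers from CLR data and can disrupt gene models. If many remain, she can polish with the short reads and check again. Her methods section should state that CONSENT was applied to contigs.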